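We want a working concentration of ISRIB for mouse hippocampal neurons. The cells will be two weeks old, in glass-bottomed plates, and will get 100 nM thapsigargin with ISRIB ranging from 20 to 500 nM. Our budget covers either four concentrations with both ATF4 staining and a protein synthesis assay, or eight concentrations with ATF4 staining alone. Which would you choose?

The finer series lets a single marker speak for everything the compound does. When a pathway forks, its branches can differ in drug sensitivity, and extra points on an unresponsive branch reveal nothing about the other. If ATF4 is such a branch in your cells, you would get a flat curve and reject concentrations that improve protein synthesis.

There is reason to suspect this. In rat cortical neurons given 100 nM thapsigargin, 500 nM ISRIB can leave ATF4 almost untouched while partly restoring translation, even though ATF4 falls in neighbouring non-neuronal cells. Findings vary between labs and the mechanism is unknown, so mouse hippocampal neurons need their own test.

Take the four concentrations with both readouts. At about six hours, score nuclear ATF4 separately in MAP2-positive and MAP2-negative cells. In sister wells, at five hours, give 50 µM homopropargylglycine for 30 minutes in methionine-free medium for click detection. Reserve wells for vehicle, cycloheximide, and stress plus 2 µM GSK2606414, a PERK inhibitor that should suppress ATF4. If the two ISRIB curves diverge, choose your concentration from the translation curve.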